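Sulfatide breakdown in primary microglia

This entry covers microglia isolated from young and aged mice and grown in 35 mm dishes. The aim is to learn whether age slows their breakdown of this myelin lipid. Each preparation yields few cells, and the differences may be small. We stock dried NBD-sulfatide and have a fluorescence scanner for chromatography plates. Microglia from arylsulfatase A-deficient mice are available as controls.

The usual approach is to feed the lipid on albumin and extract the cells, which loses signal twice. Albumin delivers sulfatide inefficiently, and most fluorescent products leave the cells. Use a DNA transfection reagent and analyze the medium.

1. Pilot FuGENE HD beside albumin, comparing viability and cell-associated NBD-sulfatide per milligram of protein. Its roughly three- to fourfold advantage rests on limited evidence in astrocytoma cells and is unmeasured in microglia. Vary complexing time, serum and reagent ratio, since none is settled.
2. For each subconfluent dish, dissolve 5 nmol NBD-sulfatide in 1.5 µL methanol and mix with 1.5 µL FuGENE HD. The anionic lipid probably forms positively charged complexes with the reagent that bind cells. Other transfection reagents may perform worse.
3. Add the mixture to medium without phenol red, which keeps background low. Incubate for 6 hours at 37 °C.
4. Check a spare dish for fluorescent perinuclear vesicles, because extracts include lipid stuck to the surface. Label can also reach the Golgi within about four hours.
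5. Wash, chase in fresh medium for 18 hours, and save that medium. It holds most of the product.
6. Recover its lipids on a conditioned C18 column. Wash with 4 mM hydrochloric acid, elute with chloroform/methanol (1:1), and dry.
7. Redissolve and separate by thin-layer chromatography in chloroform/methanol/acetic acid (190:9:1). Include NBD-labeled sulfatide, galactosylceramide and fatty acid to identify the bands. Scan at about 473 nm excitation and 537 nm emission.
8. Quantify galactosylceramide and fatty acid separately, comparing both age groups with the deficient control. Microglia can release fatty acid without arylsulfatase A, apparently by direct deacylation, so that band alone does not prove the enzyme is working.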